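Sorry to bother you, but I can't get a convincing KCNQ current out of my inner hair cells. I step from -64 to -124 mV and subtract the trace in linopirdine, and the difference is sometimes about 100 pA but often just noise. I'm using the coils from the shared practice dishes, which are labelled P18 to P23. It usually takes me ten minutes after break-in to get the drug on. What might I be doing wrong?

My best bet is the tissue, with rundown a close second. P18 to P23 is old enough for this current, but the label may only give the age at dissection. Mature hair cells can deteriorate within hours in a dish, so find out when those coils came out and whether they were cultured. Over days in ordinary medium, even healthy gerbil inner hair cells slip back towards immature currents, though whether KCNQ is lost is uncertain. Next time, use a fresh apical coil and record within about two hours.

KCNQ channels also depend on PIP2, and ten minutes of dialysis can remove much of the current before the drug arrives. Use an internal with 2 to 5 mM fresh MgATP, kept on ice, prime the drug line beforehand, and start applying within two minutes of break-in.

The third possibility is incomplete block, because linopirdine acts slowly. Apply 10 to 20 µM locally for three to five minutes, or try 10 µM XE991. Use a new coil after each application, since washout is poor.

To tell these apart, run your step immediately after break-in and every 15 seconds afterwards. Look in the raw trace for an inward current that relaxes over tens of milliseconds as the channels close. If it is absent from the start, suspect the tissue, especially if you instead see the immature inward rectifier, which activates during the step. If it fades before the drug, you have rundown, and if it survives the drug, check your stock and delivery.

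Your voltages are sensible, and 100 pA is plausible for an inner hair cell, so your good recordings may well be real. Measure the difference just after the capacitive transient, because little remains by the end of the step. Average five to ten sweeps, turn off P/N subtraction because the channels are open at rest, and reject cells whose leak drifts.

If fresh cells still run down, use perforated patch with about 240 µg/ml amphotericin B. An outer hair cell from the same coil makes a handy positive control, since its much larger KCNQ current will show whether your drug is working.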